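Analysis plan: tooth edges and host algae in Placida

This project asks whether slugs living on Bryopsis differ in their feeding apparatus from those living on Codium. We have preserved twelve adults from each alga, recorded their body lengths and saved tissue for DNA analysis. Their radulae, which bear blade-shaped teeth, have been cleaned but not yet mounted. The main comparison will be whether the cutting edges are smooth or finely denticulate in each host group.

**Rationale.** Each animal will be characterised from both limbs of its radula. In Elysia, smooth and denticulate teeth can share a radula, and a smooth active tooth can be accompanied by denticulate older ones. If Placida is similar, sampling only near the active tooth could misclassify animals and distort the host comparison. Evidence on such variation is limited, so we will check for it directly.

**Imaging.** Radulae will be mounted laterally with both limbs' cutting edges exposed. We will use scanning electron microscopy, since light microscopy can make finely denticulate edges appear smooth. An overview will serve to number teeth in either direction from the active tooth. Close-ups will then span the complete edge of all accessible, fully formed teeth, whether ascending, active or descending. Reaching the end of the descending limb is the priority, and early agreement among teeth will not shorten the survey.

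**Scoring.** Position and damage will be logged alongside a score of denticulate, smooth or unscorable. A smooth score will require tilted views. Covered, contaminated or fractured edges will be unscorable and excluded from denominators.

**Summaries.** We will tabulate denticulate teeth over scorable teeth by animal and limb. Any unambiguous denticles will establish that an animal produces them. Animals with both states will be reported as "smooth or finely denticulate within one radula", with both figured and their positions given. The smooth category will be restricted to animals lacking denticles in both limbs, with coverage and resolution stated. Host groups will be compared with the animal as the unit, keeping mixed radulae as their own category.

**Interpretation.** Wear will be considered supported only if unused teeth are consistently denticulate and used teeth smooth across several adults. Smoothness in fully formed, unused teeth will not be attributed to feeding, and irregular patterns will be reported without an assigned cause. If edges vary within animals, they will not alone justify treating the host groups as species. That would also require comparing tooth tips, pericardium, any dorsal sinuses, reproductive anatomy and DNA. Earlier smooth records based on light microscopy or single teeth will be cited as unconfirmed.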